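Excess unlabelled antibody fragment has a simple job: to displace its labelled twin from a receptor, revealing specific binding. When the label-bearing fragment carries a cell-penetrating peptide, however, the competitor can also reduce binding to cells nominally lacking the receptor, possibly by disrupting nonspecific contacts. What a blocker changes can exceed what it was meant to change.

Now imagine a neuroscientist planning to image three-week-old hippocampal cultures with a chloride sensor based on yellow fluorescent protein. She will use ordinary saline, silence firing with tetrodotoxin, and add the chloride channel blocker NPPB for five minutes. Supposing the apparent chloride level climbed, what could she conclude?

She too is trusting a blocker to do one thing, although her signal sums all its consequences. Her channels correspond to the receptor, and other chloride routes to the overlooked binding. The resemblance is only logical, for here the extra effect can reverse the result. She might decide that closing channels cannot admit chloride, and wrongly blame acidity, which also dims the protein.

Yet blocking one pathway can raise neuronal chloride. The probable explanation, on limited evidence, is that NPPB makes the cell's interior less negative, favouring entry elsewhere. Before invoking pH, she should record that voltage change with an electrode, and repeat the treatment with external chloride cut to about 8 mM using gluconate. If the climb disappears, real influx is the better reading.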